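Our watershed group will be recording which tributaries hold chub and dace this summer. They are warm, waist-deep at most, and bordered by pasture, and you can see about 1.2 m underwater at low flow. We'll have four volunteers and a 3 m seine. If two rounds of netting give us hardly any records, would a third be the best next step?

Before repeating a measurement, ask how likely it is to succeed when the thing is really there. An insensitive method can give the same wrong answer several times, and the agreement feels persuasive. Your minnows probably dart clear of the seine, so another round could still leave inhabited tributaries off your list.

Spend that effort snorkeling. A view of 1.2 m may sound inadequate, but haze costs a netting crew detections as well. With these fish, observers in the water typically find them two or three times as often as a small seine does.

Teach your volunteers to recognise both species underwater. Choose bright days, mark out 100 to 200 m, and send one or two people upstream, according to width, at about 2 m each minute. Cover all the wadeable habitat, and give every stretch two or more visits.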